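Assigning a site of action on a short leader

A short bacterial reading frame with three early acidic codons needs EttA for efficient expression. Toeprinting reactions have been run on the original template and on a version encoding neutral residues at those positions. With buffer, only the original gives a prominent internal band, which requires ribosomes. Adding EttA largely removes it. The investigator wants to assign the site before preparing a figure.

The motif-dependent band is already present with buffer, which shows that the obstructed ribosomes remain on the mRNA. Capture with ATPase-deficient EttA-EQ2 is useful when an EttA-dependent motif leaves no such band, probably because ribosomes fall off there. This template needs no trap. Read the gel in the ordinary way, as a stable stall that EttA rescues, and place the P-site codon about 15–16 nucleotides upstream of the band. That codon locates the ribosome, while identifying the causal residue requires point mutations in a reporter.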